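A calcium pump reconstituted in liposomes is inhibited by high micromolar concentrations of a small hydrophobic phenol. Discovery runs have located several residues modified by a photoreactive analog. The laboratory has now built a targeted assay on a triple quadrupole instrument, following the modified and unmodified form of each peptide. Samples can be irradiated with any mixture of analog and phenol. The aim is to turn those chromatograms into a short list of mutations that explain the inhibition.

An adduct forms when a bound probe reacts, so its yield is roughly occupancy multiplied by a local chemical factor, c. Estimate that yield for every confident adduct as E = labeled area/(labeled area + unlabeled area). Unmonitored regions remain untested.

With free probe P and dissociation constant Kp, E = c(P/Kp)/(1 + P/Kp). Because c and detector response vary between peptides, height cannot rank sites. Shape can, since E plateaus once P exceeds Kp, while weak or nonspecific binding stays nearly linear. Therefore titrate through the active range, for instance at 3, 10, 30 and 100 μM.

Free parent L, with constant KL, adds L/KL to the denominator. Dividing competed by uncompeted yield cancels c:

Fraction remaining = (1 + P/Kp)/(1 + P/Kp + L/KL).

Halving the signal thus requires L/KL to reach 1 + P/Kp, which no fixed excess guarantees. Suppose P is 5 μM, Kp is 0.5 μM, L is 500 μM and KL is 250 μM. A real site then keeps 11/13 of its labeling despite a 100-fold excess. Lowering P helps, so replicate competition at low probe and retest resistant sites at the measurement limit. Even that can fail if both ligands fit together.

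It follows that protection promotes a site, while its absence leaves the question open. Place protected sites labeled at low P first. Place reproducible unprotected ones second, advancing them on structural, simulated or functional support. Place nonsaturating sites and those needing high P last.

Occupancy does not establish function, so demote sites in domains whose deletion spares inhibition. Nor does the reactive group mark the parent's exact position, so dock both ligands in the inhibited state, allowing one or two helical turns (5–11 Å). Mutate the lining, measure basal pumping and inhibition, and return to the second tier if inhibition remains.

This algebra shows that misses are possible, but experimental evidence is sparse. Verify that any independently known site survives your ranking.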